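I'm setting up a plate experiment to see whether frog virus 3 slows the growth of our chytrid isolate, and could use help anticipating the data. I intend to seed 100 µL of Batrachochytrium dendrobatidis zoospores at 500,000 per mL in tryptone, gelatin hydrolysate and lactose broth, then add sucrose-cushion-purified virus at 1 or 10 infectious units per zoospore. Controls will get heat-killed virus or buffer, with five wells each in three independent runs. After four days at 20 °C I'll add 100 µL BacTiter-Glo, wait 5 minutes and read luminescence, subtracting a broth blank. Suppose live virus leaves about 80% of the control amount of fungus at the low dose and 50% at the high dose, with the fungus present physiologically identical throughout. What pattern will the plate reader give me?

Let's work from the fungus to the light. BacTiter-Glo releases ATP and uses it to drive luciferase, so our signal depends on the amount of fungus, its ATP content and the fraction extracted. We are supposing identical physiology, so ATP per unit of fungus is the same in every well.

Our first concern is extraction. After four days we will have many walled sporangia attached to the plastic, and five minutes may not release all their ATP. However, we add reagent directly to the well, so attached cells are not discarded, and physiologically identical fungus should give up the same fraction in each group. Even 70% extraction would lower all the signals together and leave the ratios alone. We would need extraction to change substantially over just a twofold range of biomass, which is unlikely in a thin, well-mixed layer.

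Next we ask whether the signal could saturate. We start with 50,000 zoospores per well. If each grows into a sporangium of a picolitre or two containing millimolar ATP, we get very roughly one to a few micromolar ATP in the well. That is toward the upper part of the working range, where slight compression is possible, but erasing a twofold difference would take severe saturation. A twofold dilution of a control lysate would confirm that the reader is in range.

Could the virus contribute light of its own? Purified virions make no ATP and cannot replicate in broth alone, so their contribution should be negligible beside the growing fungus. The blank takes care of the broth background.

We should therefore see blank-subtracted luminescence fall with dose, to about 80% of the buffer control at one infectious unit per zoospore and about 50% at ten. Heat-killed virus should sit near 100%, assuming inhibition needs live virus. Absolute readings may shift between runs, but that pattern should hold within each.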